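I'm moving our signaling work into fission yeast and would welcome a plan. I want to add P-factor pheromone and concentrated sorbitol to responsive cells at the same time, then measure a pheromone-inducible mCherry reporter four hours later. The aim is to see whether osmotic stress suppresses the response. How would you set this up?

Establish survival first, or you could mistake death for suppression. In budding yeast, 1 M sorbitol plus 10 µM alpha factor kills about a third of cells within two hours, while substituting 0.75 M KCl kills far fewer. For fission yeast, treat this as a risk to check.

Pilot both osmolytes with your pheromone. Count blue cells in 0.01% (w/v) methylene blue at zero, two and four hours. Death can mimic red fluorescence, so also image treated, unstained, reporter-free cells. Choose a mixture your cells survive, and exclude dead cells independently of mCherry.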